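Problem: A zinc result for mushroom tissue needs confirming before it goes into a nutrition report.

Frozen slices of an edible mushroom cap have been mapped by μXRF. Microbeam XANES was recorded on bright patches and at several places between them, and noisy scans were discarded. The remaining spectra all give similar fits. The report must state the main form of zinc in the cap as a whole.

Diagnosis: Discarding noisy scans tends to remove the zinc-poor locations. The surviving points between patches may be moderately enriched, and they can match the patches even when another ligand dominates the cap.

Remedy: Record bulk XANES on matched caps and compare it with the bright patches. Use intact or continuously frozen material, because grinding fresh tissue can change zinc binding. Fit both with the same standards and energy calibration, and take the reported composition from the bulk fit. If no mixture of point spectra reproduces the bulk, suspect an unsampled pool or a preparation artifact.

Coverage check: Place each retained point on the map's intensity histogram, allowing for thickness. Divide the background-subtracted counts of all pixels in the sampled intensity range by the map total to obtain w. A species with fraction f in that range has an overall fraction between w × f and w × f + 1 − w.

If bulk data are unavailable: Report the measured locations with their relative loading, and state that speciation in the whole cap is undetermined.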